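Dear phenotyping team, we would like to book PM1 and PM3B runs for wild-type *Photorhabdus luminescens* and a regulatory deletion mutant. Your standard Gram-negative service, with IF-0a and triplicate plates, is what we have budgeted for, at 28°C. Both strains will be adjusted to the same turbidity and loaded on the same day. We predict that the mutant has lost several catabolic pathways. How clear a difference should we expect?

Dear colleagues,

Unequal inocula are the usual concern in a strain comparison, and your matched turbidities take care of that. Our hesitation is that you are looking for a loss of activity in a medium that was not chosen for your organism. If a medium holds the reference strain near baseline, a defective strain has little room to fall, however evenly the two are treated.

Our standard IF-0a is reported to inhibit *Photorhabdus* growth and respiration. The evidence is limited and the cause unexplained. Tested strains also cannot use inorganic nitrogen, so a routine carbon plate would leave them short of it. We would expect weak signals from both strains, and you might conclude that the regulator controls nothing when the assay had simply hidden its targets.

We propose substituting ammonium-free modified M9, pH 6.8, with 1× Dye Mix A. For PM1 we would add 0.05% Casamino Acids, and for PM3B, 20 mM mannose with no amino acids. The ammonia well would not serve as a positive control.

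Please send both strains early. We will compare the two fluids at equal dye and cell density, with both supplements present, where paler wells in IF-0a would point to inhibition. We will also confirm that your mutant still respires mannose, since its whole nitrogen plate depends on that, and then book the full run.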